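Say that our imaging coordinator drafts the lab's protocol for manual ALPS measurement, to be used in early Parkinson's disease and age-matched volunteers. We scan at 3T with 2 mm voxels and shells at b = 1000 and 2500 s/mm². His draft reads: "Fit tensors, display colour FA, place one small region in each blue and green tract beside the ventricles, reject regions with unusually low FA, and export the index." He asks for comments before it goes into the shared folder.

The draft relies on hue and FA, and neither warns of an important placement effect. In these populations, regions chosen from the ordinary map yield an index about 0.1 higher than regions that avoid strongly unequal radial diffusion, at much the same FA. A minority of left–right fibres can raise Dxx without altering a voxel's colour, which may account for the gap. I would replace his paragraph with the following.

1. Fit tensors to the b = 1000 s/mm² data and generate the colour FA map.
2. Divide the middle eigenvalue by the smallest in each voxel. Save a duplicate map in which every voxel with λ2/λ3 above 1.8 is black.
3. Conceal the diagnosis from the rater. At the level of the lateral ventricle body, place a 2 × 2 voxel region in the projection (blue) and association (green) fibres on each side of the ordinary map.
4. Place the four regions again on the duplicate, keeping clear of black voxels.
5. For each placement, compute ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), with x running left–right.
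6. Tally the blacked-out voxels inside the ordinary regions, separately for patients and volunteers. If almost none appear, retain ordinary placement.
7. Otherwise, report both indices and fit a multi-fibre model to a few scans, using the b = 2500 s/mm² shell.

The last step matters because λ2/λ3 nearly duplicates ALPS in these tracts, so avoiding high ratios tends to lower the index whatever produced them, and could remove real perivascular signal. The protocol should therefore close with a decision rule. If left–right fibres concentrate in the blacked-out voxels, make the masked index primary. If they do not, or the fit cannot be done, keep the ordinary index primary and present the masked one as a sensitivity analysis.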